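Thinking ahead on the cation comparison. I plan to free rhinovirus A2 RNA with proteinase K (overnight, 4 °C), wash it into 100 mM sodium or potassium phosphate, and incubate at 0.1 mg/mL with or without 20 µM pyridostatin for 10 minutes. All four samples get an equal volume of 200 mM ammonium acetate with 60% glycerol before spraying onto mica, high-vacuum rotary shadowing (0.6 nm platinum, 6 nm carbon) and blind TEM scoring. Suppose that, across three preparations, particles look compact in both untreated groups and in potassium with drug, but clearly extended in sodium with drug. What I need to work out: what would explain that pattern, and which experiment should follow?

Extension requires both sodium and pyridostatin. Sodium alone leaves the RNA compact, and the drug does not visibly open it in potassium, so the cation must affect either drug binding or the RNA's response to it.

Could drying and shadowing have made the shapes? They can flatten RNA, and the coat adds a little apparent thickness, but all four samples share the same spraying mixture, vacuum and coating. A sodium drying effect should appear in the untreated sodium sample, and a general drug effect on deposition should appear in potassium too. A coat a few nanometres thick cannot turn a compact 7 kb genome into a clearly extended one. With blind scoring and three preparations, I can trust the relative difference without treating the dimensions as exact solution sizes.

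The likely explanation lies in G-quadruplex folding. Potassium stabilises quadruplexes more strongly than sodium does. In potassium, the G-rich segments may already be settled within the compact fold, so the drug either reaches them poorly or binds with little rearrangement. In sodium, they should exchange more readily with alternative structures. Pyridostatin could then capture quadruplex conformations at the expense of the long-range contacts that keep the genome compact. The images would not distinguish less binding in potassium from equal binding with less structural effect.

I would read the pattern as a real, cation-dependent opening of the RNA by pyridostatin, probably through its quadruplex-forming regions. The next experiment is to titrate the drug against the same genomic RNA in each buffer, measuring binding by thioflavin T displacement with telomeric RNA as a control in both salts. Weaker displacement in potassium, relative to that control, would favour restricted access, while similar displacement would favour binding in both salts that rearranges only the sodium fold.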